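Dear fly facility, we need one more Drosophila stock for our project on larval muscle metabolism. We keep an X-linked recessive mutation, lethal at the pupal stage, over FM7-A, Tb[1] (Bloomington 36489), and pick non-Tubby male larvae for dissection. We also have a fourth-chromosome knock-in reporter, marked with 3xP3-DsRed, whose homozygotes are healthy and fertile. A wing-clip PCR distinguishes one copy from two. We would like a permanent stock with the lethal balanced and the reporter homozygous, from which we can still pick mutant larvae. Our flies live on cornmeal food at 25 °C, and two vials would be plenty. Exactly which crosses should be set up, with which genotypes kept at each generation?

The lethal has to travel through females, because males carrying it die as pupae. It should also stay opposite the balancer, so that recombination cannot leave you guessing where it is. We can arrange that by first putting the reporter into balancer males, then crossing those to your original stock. When a balancer male becomes homozygous for the reporter, both fourth chromosomes from his original stock have been replaced. We normally assume this costs him nothing, and reasoning gives no warning of an exception. FM7-A is one, according to limited experimental evidence: its essential X tip and rDNA sit on an unmarked fourth chromosome, without which its males die. Backcrossing to a marked fourth would reveal this as missing homozygous Bar sons. Since the stock needs balancer fathers, use an FM7c carrying GFP visible in larvae.

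First, cross lethal/FM7-A virgins to FM7c-GFP males and keep non-Tubby, GFP virgins, which are lethal/FM7c-GFP. In parallel, cross heterozygous FM7c-GFP virgins to homozygous reporter males and keep Bar, GFP, DsRed sons. Second, cross those two selections, keeping kidney-eyed DsRed virgins and Bar DsRed males. Third, intercross these and found both vials with lethal/FM7c-GFP virgins and FM7c-GFP males showing two reporter copies by PCR. Pick GFP-negative male larvae for dissection.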